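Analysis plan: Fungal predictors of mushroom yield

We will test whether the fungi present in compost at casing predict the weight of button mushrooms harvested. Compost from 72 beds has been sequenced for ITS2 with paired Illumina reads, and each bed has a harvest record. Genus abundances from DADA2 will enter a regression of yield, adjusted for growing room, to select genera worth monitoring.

A real predictor could vanish before modeling, because some genera's reads deteriorate midway and fail filtering or merging, however abundant they are. After primer and read-through removal, we will therefore apply Trimmomatic's paired-end SLIDINGWINDOW:5:20 to all libraries, cutting each read where its five-base mean quality first falls below 20. Only then will surviving pairs be filtered (truncLen=0, maxEE=c(2,2)), denoised and merged. Because it is unknown how many fungi are affected, we will compare per-bed retention and genus counts against an untrimmed run, also checking that long amplicons still merge.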